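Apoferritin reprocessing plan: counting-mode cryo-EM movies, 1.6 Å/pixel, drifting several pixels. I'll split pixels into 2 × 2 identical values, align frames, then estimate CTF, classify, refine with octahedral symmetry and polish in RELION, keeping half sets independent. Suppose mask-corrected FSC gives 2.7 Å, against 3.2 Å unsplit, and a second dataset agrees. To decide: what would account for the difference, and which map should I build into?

The gain is most likely real signal recovered from beyond the physical Nyquist limit, and I should build into the 2.7 Å map.

At 1.6 Å/pixel, the unsplit reconstruction cannot go past 3.2 Å. Reaching exactly that value suggests that the grid was limiting it. Splitting gives 0.8 Å pixels and room to represent higher frequencies.

Duplicating pixels adds no information to a single frame, but the movies already contain more than their conventional sums retain. A counting detector still responds somewhat above Nyquist, and that signal is recorded as aliases at lower frequencies. With several pixels of drift, successive frames sample each particle at different subpixel offsets. Aligning and summing on the finer grid makes the true high frequencies add coherently, while the wrongly placed copies tend to cancel. Averaging particles at different positions and orientations helps in the same way. A resolution of 2.7 Å is only about 1.19 times the physical Nyquist frequency, where useful detector response is plausible.

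Splitting also creates spectral copies of lower-frequency signal, so could those inflate the FSC? They would have to agree in the molecular frame across independent half sets. Instead, they are tied to the detector grid and get scrambled by differing shifts, orientations and defoci. Mask correction addresses correlation from masking, and octahedral symmetry is right for apoferritin. The second dataset makes a fluke unlikely, though it shares the same processing.

I'll use 0.8 Å/pixel consistently through CTF estimation, polishing and postprocessing, then sharpen and filter the split map to its measured resolution. During building, I expect better-defined side chains and a map-to-model FSC that extends past 3.2 Å. Refining against one half map and checking against the other will document the gain.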